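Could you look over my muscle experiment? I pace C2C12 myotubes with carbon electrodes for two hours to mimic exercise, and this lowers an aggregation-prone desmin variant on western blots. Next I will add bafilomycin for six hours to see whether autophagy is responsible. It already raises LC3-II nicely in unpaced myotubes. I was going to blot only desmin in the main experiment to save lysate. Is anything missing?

Save some lysate for LC3-II, especially from paced dishes. Electrical stimulation can bring LC3-II almost back to vehicle levels with bafilomycin still present. Your unpaced test cannot detect that, and you might wrongly call desmin loss independent of autophagy. The evidence is thin and comes from neural cells, so find out whether myotubes behave this way.

1. Divide myotubes expressing the variant into vehicle sham, bafilomycin sham, vehicle paced, and bafilomycin paced groups.
2. Treat for six hours, pacing during the last two without removing the drug.
3. Lyse everything as pacing finishes, since a rest could allow LC3-II to rebound.
4. Normalize LC3-II to a loading control and confirm the drug raises it in sham dishes.
5. Divide the drug-minus-vehicle difference in paced dishes by the same difference in sham dishes, across independent replicates.

A ratio near one lets you read desmin as planned. A ratio clearly below one leaves autophagy unresolved. In that case, check viability and lysosomal pH, then try lysosomal protease inhibitors or ATG7 depletion, verifying either during pacing too.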